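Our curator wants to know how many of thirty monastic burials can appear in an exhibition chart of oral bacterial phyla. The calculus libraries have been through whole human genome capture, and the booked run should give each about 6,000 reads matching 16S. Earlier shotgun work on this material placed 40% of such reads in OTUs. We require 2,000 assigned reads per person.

The natural move is to multiply 6,000 by 0.4 and promise her all thirty. But capture can roughly halve OTU assignment, even with a steady 16S share, human content below 1%, and longer human fragments. I should expect 6,000 × 0.4 × 0.5, or 1,200, so possibly nobody qualifies. I'll request double the sequencing, since reads that do get assigned should give similar phylum proportions. That halving rests on limited evidence, so I'll compare assignment in a few libraries before and after capture before giving her a number.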